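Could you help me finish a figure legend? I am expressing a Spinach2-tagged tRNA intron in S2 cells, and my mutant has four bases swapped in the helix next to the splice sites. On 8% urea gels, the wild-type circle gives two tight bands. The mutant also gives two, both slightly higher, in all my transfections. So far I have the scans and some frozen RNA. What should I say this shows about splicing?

For now, write, "Both circles run as doublets, and the mutant migrates more slowly for undetermined reasons." Don't add "consistent with altered cleavage," which promotes an untested idea. Urea may leave circles structured, so your swaps could change mobility at identical length, and a single junction can yield two bands. I would suspect folding or modification first, though both remain unproven. Use your frozen RNA for RT-PCR with divergent primers, sequence several clones per construct, and compare each with its precursor. Mention shifted or alternative sites only if the junctions show them.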